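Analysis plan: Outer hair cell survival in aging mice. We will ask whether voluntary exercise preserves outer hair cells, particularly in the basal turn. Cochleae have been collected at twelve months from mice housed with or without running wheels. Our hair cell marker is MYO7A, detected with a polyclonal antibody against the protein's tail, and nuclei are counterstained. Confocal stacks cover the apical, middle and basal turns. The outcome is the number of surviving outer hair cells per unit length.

We will count MYO7A-positive outer hair cells per 100 micrometers in each turn, blind to housing, and compare groups with the mouse as the unit of analysis. Gaps lacking both staining and a hair cell nucleus will count as losses.

Living basal outer hair cells can go unlabeled when the marker is a reporter driven by the standard Myo7a promoter, which follows only the canonical isoform. Our label is an antibody that detects the isoforms together and marks hair cells throughout the cochlea. The usual counts therefore apply without adjustment.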